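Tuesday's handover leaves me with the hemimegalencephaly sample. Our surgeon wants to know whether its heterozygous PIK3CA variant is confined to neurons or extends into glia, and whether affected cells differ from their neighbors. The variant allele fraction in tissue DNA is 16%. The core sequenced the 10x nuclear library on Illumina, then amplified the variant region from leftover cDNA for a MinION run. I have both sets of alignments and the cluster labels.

These long reads descend from transcripts that were tagged with a barcode and UMI, pooled, and amplified repeatedly. Chimeras or misread tags might create convincing false molecules along the way. That explanation is untested, but barcode matching can overcall mutants even after careful consensus.

So I need two genotype tables. The permissive one requires a retained barcode. The strict one also requires that Illumina saw the same UMI under that barcode for PIK3CA. In both, I'll collapse reads per UMI using base qualities, then combine UMIs per nucleus.

My yardstick is 0.32 × mean(1 − 0.5^n), where n counts a genotyped nucleus's molecules. That means roughly 16% to 32% mutant. Capture could pull it lower, whereas a large excess calls for higher support thresholds.

The surgeon's lineage question gets answered from the strict table alone, wherever coverage suffices. Microglial involvement is disputed, so any strict mutants there need a DNA check, ideally in single nuclei, before I discard them.

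The larger permissive table serves only for expression contrasts within established carrier types. I'll confirm directions against strict calls, remembering that reference-only nuclei hide some mutants.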